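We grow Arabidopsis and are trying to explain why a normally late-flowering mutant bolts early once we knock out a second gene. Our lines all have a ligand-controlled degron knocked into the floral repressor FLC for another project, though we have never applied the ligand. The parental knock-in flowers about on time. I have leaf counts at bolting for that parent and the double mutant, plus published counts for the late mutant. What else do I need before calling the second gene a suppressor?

You need the late mutant and the double mutant grown together, each with tagged and untagged FLC. A degron can deplete its protein severalfold without ligand. Your parent may barely notice, while a mutant whose lateness depends on FLC could flower early, so the common background is no safeguard. Compare FLC in age-matched tagged and untagged seedlings using an antibody against FLC itself. Then calculate the single-to-double drop in leaf number within each background. Credit the knockout if the drop persists untagged. An early tagged single mutant implicates the tag.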